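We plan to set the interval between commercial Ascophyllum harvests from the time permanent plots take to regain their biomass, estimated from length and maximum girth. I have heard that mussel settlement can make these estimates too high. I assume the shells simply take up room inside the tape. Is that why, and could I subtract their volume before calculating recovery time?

Field experience does suggest that mussels inflate maximum girth, which could make you reopen beds too soon. Shell bulk and byssus threads binding the shoots are the likely explanation, but loosely gathered tangles could contribute, so subtracting shell volume is no assured correction. Parting heavily fouled shoots also risks breakage.

One workable option, despite its looser calibration, is circumference 2–3 cm above the holdfast. Record it with length at every census, including the preharvest baseline. Fit log cleaned mass against log(length × basal circumference) using outside plants, and build your recovery curves from that.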